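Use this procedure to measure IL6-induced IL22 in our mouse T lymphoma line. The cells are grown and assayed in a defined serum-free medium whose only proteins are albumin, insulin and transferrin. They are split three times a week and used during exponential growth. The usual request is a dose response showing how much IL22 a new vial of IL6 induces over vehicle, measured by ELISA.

Vehicle subtraction can overstate what IL6 does alone when the medium supplies a costimulus, such as the IL7 used to sustain many lymphocytes, or TNFα or IL1β. Such cultures need washing and testing with and without that factor. This line's medium contains no cytokines, during either growth or assay, so an ordinary dose series against vehicle answers the question.

1. **Count the cells and confirm that they are healthy.** Overgrown cultures respond unevenly and make different runs hard to compare.
2. **Resuspend them in fresh growth medium and seed equal numbers per well.** The amount of IL22 that accumulates depends on how many cells are present.
3. **Add IL6 to final concentrations of 0, 1, 10 and 50 ng/ml in quadruplicate.** This spans weak to strong stimulation. Match the volume of diluent throughout so that only IL6 varies.
4. **Include four wells with a previously validated IL6 lot at 50 ng/ml.** These distinguish an inactive vial from unresponsive cells and bring the total to 20 wells.
5. **Incubate for 48 hours, then collect supernatants and count viable cells.** Fixed timing keeps runs comparable, and the counts reveal any differences in growth.
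6. **Run the ELISA with a fresh standard curve.** Dilute and repeat samples above its range, because extrapolated concentrations are unreliable.
7. **Calculate induced IL22 as the treated mean minus the vehicle mean at each dose.** If cell numbers differ appreciably, also express the result per viable cell.
8. **Repeat on independent passages.** Wells on one plate mostly reflect pipetting variation, while separate cultures show whether the response is reproducible.

Report the differences as the response to IL6, together with the medium, lot number and incubation time.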